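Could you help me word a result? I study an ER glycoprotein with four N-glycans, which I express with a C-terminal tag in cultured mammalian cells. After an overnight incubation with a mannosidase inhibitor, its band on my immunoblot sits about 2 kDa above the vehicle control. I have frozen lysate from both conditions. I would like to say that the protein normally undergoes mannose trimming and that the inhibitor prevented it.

Remove the N-glycans and see whether the shift survives before you write that sentence. Denature both lysates, incubate each with and without PNGase F, and run all four samples on one gel with the digests adjacent. Confirm that digestion is complete.

If the digested bands align, attribute the shift to N-glycans. If they remain apart, mannose retention alone cannot explain it. The glycan share is roughly the original gap minus the remaining gap.

Your 2 kDa fits two explanations. Four glycans keeping three extra mannoses apiece, at 162 Da per mannose, add about 1.9 kDa, while an uncleaved signal sequence adds roughly 2–4 kDa. EDEM1, which loses its signal sequence slowly, can still run high after prolonged kifunensine treatment even when deglycosylated. Delayed cleavage is a plausible but unproven reason, and the evidence is limited to overexpressed protein at a high dose.

Check how efficiently your protein is cleaved. Efficient cleavage leaves mannose as the leading explanation. Until you have the digest, report slower migration and note that glycan or polypeptide processing could be responsible.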